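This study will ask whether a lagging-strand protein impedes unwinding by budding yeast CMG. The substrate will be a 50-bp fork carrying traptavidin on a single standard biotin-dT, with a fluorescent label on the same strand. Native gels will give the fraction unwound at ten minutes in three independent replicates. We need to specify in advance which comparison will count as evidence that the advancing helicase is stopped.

The primary comparison will use reactions assembled in this order: CMG with ATPγS, saturating traptavidin, then ATP with excess free biotin. Traptavidin bound beforehand can halve unwinding by interfering at loading, so that order will be secondary. Each yield will be divided by the traptavidin-free yield.

Replicates will qualify only if the bound fraction matches a reaction without free biotin and helicase-free duplex retains traptavidin under the same challenge. If inhibition appears only with pre-binding, we will assign it to loading and conclude that translocation is not blocked.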